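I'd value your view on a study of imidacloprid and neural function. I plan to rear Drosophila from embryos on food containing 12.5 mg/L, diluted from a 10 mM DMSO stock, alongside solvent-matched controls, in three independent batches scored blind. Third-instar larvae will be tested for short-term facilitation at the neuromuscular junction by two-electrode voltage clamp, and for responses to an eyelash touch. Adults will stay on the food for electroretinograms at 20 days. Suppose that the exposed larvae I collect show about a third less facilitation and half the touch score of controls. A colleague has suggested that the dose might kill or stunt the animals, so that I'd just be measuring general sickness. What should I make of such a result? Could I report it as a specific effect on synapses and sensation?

Let me convert the dose first. Imidacloprid is about 256 g/mol, so 12.5 mg/L is roughly 49 µM, with 0.5% DMSO. Your controls cover the solvent, but susceptible Drosophila larvae reared on imidacloprid typically die at roughly low micromolar concentrations. You are probably ten times or more above that, throughout development.

So I'd expect most to die as early larvae, leaving few third instars and probably no 20-day adults. Any you collect would be selected survivors, probably delayed, small and partly paralysed. Could that produce your numbers? A larva that moves poorly scores low on touch even with intact sensation, and stunting can alter junction size and baseline release, which changes facilitation. Blinding and replication won't separate those explanations.

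I'd first run a dilution series from about 0.01 to 1 mg/L, choose a dose with normal survival, timing, size and crawling, and repeat on stage-matched larvae. At 12.5 mg/L, your colleague is right, and you couldn't report the result as specific to synapses or sensation.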